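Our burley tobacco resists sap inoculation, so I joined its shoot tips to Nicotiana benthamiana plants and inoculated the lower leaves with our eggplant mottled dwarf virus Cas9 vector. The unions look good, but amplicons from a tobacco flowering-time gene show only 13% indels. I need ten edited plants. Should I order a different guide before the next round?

Low editing like this can arise when tobacco sits on top, where it probably becomes less thoroughly infected despite importing phloem sap. Before changing guides, make tobacco the rootstock, heal an N. benthamiana scion on it for seven days, and inoculate the scion. Expect roughly triple the editing in tobacco side shoots, but sequence them, because the evidence is limited. Infected cells apparently regenerate poorly, so halve leaf editing to predict the edited share of plants. At 40%, ten edited plants require 10 ÷ 0.20 = 50 regenerants, plus a margin.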